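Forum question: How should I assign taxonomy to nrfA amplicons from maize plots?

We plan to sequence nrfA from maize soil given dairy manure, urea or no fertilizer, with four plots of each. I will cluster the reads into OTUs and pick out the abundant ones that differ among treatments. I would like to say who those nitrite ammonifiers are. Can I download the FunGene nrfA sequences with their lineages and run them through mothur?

Best answer: In farm soil, those lineages leave many abundant, treatment-responsive OTUs named only as Bacteria. A clade-labeled database leaves far fewer unclassified, though its names are not proven more accurate. Whether the labels or closer references bring the gain is unsettled, so use both.

Collect nrfA references with established gene clades, including soil clones, and pad missing ranks. Prefix every rank with the sequence's clade, as in `CladeX_Bacteria;CladeX_Phylum;` and onward. Run classify.seqs with the Wang method; a 50% bootstrap cutoff is workable. Report each clade with its deepest supported taxon, and give clone-only matches just the clade.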